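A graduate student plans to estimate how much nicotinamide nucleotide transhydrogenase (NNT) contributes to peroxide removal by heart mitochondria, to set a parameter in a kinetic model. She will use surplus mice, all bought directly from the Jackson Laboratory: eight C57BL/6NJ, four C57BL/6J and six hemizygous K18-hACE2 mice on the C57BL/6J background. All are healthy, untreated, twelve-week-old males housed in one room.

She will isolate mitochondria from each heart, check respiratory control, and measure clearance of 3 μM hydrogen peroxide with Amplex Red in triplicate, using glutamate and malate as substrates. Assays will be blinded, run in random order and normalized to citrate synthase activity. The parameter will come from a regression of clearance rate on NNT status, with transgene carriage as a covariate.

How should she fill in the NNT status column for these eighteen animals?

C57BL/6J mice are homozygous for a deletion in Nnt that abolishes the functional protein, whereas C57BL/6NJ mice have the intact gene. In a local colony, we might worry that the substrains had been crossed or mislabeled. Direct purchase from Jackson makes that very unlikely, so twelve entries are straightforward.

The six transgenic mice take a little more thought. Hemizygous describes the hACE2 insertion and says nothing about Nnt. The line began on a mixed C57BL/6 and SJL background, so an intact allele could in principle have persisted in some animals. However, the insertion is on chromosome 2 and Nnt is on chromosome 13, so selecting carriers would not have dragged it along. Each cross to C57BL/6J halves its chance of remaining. That argument is only as good as the pedigree, though, and we have been given neither the number of crosses nor any test of Nnt in the breeders. An intact allele that survived the early generations could still be segregating, or even be common, in the supplier's stock.

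Would a wrong entry matter? With all six coded as deficient, the transgene term would absorb their mean, so working NNT would masquerade as an effect of hACE2. If their genotypes differ, she would also inflate her error estimate and discard her only comparison of NNT status within one line. That comparison is valuable because C57BL/6J and C57BL/6NJ differ at other genes too.

A scrap of tissue settles the question. She should genotype each K18-hACE2 mouse by PCR for both the intact and deleted alleles, running the other twelve alongside as expected positives and negatives. She should then enter two, one or zero intact copies for each animal, and fit the regression only once those results are in.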